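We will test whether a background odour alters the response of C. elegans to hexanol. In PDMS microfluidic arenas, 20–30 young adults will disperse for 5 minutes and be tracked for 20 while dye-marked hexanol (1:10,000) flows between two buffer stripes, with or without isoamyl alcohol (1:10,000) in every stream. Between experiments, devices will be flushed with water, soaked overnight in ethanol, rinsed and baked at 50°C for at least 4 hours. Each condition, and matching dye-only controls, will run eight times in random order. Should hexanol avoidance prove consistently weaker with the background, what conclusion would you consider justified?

The detail that draws attention is the reuse of PDMS, which absorbs small organic molecules and can release them later. Hexanol, isoamyl alcohol and the cleaning ethanol can all enter it, and worms can respond to each, so it is reasonable to ask whether a device's history could influence where they gather.

To explain the result, residue would have to survive cleaning, reach a behaviourally active concentration under flow, and preferentially affect the runs with background odour. That is unlikely here. Both odorants are applied at high dilution and dissolve readily in ethanol, so an overnight soak should extract most of what was absorbed. Ethanol is volatile and diffuses readily through PDMS, and at least four hours at 50°C should drive off the bulk of it. During the assay, continuous flow would carry away traces emerging from the walls, leaving them far below the deliberately supplied odours.

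The design also protects the comparison. Every device receives the same cleaning, and random order means that neither condition systematically follows a particular odour. Any remaining carryover would tend to add scatter or blur the difference, rather than produce consistently weaker avoidance in one condition. The matching dye-only runs would expose a preference for the centre or edges of the arena, whether caused by residue, dye or flow. The cleaning procedure is adequate as written.

The justified conclusion is that a uniform background of 1:10,000 isoamyl alcohol reduces avoidance of 1:10,000 hexanol by young adult worms in this assay. Express avoidance as occupancy of the hexanol stripe relative to the matching dye-only control, and report the difference between conditions with its confidence interval, treating the eight runs per condition as the replicates. This establishes an effect on behaviour, while leaving open whether it arises in the sensory neurons or further along the circuit.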